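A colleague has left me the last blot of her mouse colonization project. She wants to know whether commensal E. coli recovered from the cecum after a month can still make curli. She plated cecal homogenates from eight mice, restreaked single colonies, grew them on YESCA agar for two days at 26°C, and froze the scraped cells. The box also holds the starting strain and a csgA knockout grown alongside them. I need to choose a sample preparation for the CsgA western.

I'll use the standard single formic acid treatment. The time to plan three rounds of acid, freezing and lyophilization is when curli is being extracted directly from intestinal tissue, where one exposure can leave the fibers in the well and make a positive sample appear negative. These cells came from ceca, but they were restreaked and grown on agar. No tissue is in the tubes, and one treatment is normally enough for cultured bacteria.

I'll match the samples by optical density, pellet them, and suspend the pellets in 90% formic acid in the fume hood. Once they have been dried in acid-resistant equipment, I'll dissolve them in SDS sample buffer, run the gel, and probe for CsgA at roughly 15–17 kDa. The starting strain is a fair positive control because it is the same sort of material, and the knockout will identify cross-reacting bands.

If those controls behave, I can read the isolate lanes in the ordinary way. The result will tell her which isolates still produce curli under these plate conditions.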